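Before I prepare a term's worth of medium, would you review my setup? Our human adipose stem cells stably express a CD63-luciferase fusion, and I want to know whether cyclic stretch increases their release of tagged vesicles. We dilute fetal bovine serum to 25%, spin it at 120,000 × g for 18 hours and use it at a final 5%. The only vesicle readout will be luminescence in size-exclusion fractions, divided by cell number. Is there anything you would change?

The light in your assay comes from luciferase made by your own cells and exported in their vesicles. Bovine particles carry no tag, so those left after the spin are not counted.

The way serum is depleted matters when it slows the cells or when its particles enter the measurement. Serum passed through a 100 kDa membrane loses most of its protein and supports adipose stem cells poorly at 5%, whereas your ultracentrifuged serum preserves their growth. It does leave around four times as many particles as precipitation with polyethylene glycol, which would favor precipitation if you were counting all particles. With luminescence as your sole readout, that advantage disappears, and switching would introduce a residual polymer to control for.

Use one serum lot for stretched and resting cultures, and collect both over the same interval. Pool the same column fractions, subtract the luminescence of identically processed cell-free medium and divide by the harvest cell count. Go ahead and prepare the term's supply by your present ultracentrifugation protocol.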